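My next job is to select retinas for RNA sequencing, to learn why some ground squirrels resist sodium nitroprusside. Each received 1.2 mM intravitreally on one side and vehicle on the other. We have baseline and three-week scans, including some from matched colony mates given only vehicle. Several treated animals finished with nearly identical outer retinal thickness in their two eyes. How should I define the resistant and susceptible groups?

Most people would label the symmetrical animals resistant, but that could put badly injured squirrels in the wrong group. Nitroprusside at this dose can damage the vehicle-injected eye as well, sometimes about equally. Evidence on how often is scant, so check your own scans. Score every eye as 1 − three-week thickness/baseline thickness, then subtract the mean score of the vehicle-only colony mates. Call an animal resistant only if both eyes fall within the control range and show no lesions on masked review. Do not assume that fellow retinas are healthy sequencing references.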